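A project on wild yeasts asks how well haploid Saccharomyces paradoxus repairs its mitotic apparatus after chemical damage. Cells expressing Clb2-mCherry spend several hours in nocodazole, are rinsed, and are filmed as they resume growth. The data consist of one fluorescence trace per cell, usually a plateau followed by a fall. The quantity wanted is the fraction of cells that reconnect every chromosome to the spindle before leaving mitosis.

Start from what produces a fall. Clb2 disappears when APC/C becomes active, either because the checkpoint is satisfied or because the cell slips past it. Reattachment can take an hour, and modelling suggests that inhibition weakens as unattached kinetochores dwindle, letting fluctuations activate APC/C early. Rinsing may thus encourage slippage.

If N cells degrade Clb2 fully and a fraction s of them slip, only N(1 − s) satisfied the checkpoint. Counting every fall overestimates that number by a factor of 1/(1 − s). In S. cerevisiae after a long arrest, expect s to be somewhat over half, giving a two- to threefold error. That value cannot be assumed for another species, and Clb2 cannot supply it. You need a proxy for attachment, read when degradation starts.

1. Record Mad2-GFP alongside Clb2 from G1 onward, taking about eleven Mad2 planes 0.3 µm apart.
2. Average background-subtracted Clb2 across mother and bud, smooth the trace, and find where its sustained fall begins.
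3. Tally arrested cells and partial degraders separately, the latter losing under half their signal within 90 minutes.
4. Since unattached kinetochores concentrate Mad2 into spots, deconvolve, maximum-project, and apply a Laplacian-of-Gaussian filter. Each cell's maximum is its localization index.
5. Since G1 supplies the baseline, put the threshold at 1.1 times the highest G1 index.
6. Calculate s as the fraction of full degraders above threshold at onset, and repeat with nearby thresholds. This is the decisive measurement, because exit time alone cannot classify a cell.

For an independent check, follow a marked chromosome through division. If it missegregates with frequency p, and all 16 behave alike and independently, all segregate correctly with probability (1 − p)^16. The fraction with any error is therefore 1 − (1 − p)^16. A value near s supports the scoring without proving that every slipping cell missegregates.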